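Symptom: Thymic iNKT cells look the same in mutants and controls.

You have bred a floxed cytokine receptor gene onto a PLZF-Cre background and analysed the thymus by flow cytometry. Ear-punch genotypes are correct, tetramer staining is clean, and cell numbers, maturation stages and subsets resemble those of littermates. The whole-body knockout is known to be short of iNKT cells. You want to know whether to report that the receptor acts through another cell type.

Hold that conclusion until you know when your cells lose the protein. Although PLZF comes on early, excision can lag, miss some cells and leave previously made receptor in place. With Il2rb, this driver gives normal populations despite a severe germline defect. The first two checks matter most.

1. Determine the deleted fraction separately at stages 0, 1, 2 and 3. Use a reporter built into the floxed allele if available, or genotype sorted cells. Ear DNA cannot supply this information.

2. Stain for the receptor at those same stages. From fluorescence intensities, compute (deleted − background) / (stage-matched control − background). Zero means nothing detectable remains, and one means the control level. Anticipate the germline phenotype only when most cells lose protein ahead of the step that depends on it.

3. Compare deleted and undeleted cells inside each thymus. If deleted cells become rarer with maturity, suspect selection for escapees. If they become commoner, deletion is probably ongoing and tolerated.

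4. Examine a downstream target, keeping it separate from cell counts. After Il2rb deletion, Bcl-2 can decline markedly while the cells persist, possibly through reliance on Bcl-xL. For receptors that use STAT5, test remaining function by adding cytokine and staining for phosphorylated STAT5.

5. Process germline knockouts in parallel and confirm that conventional thymocytes develop properly. For Il2rb, use animals aged four to six weeks to limit autoimmunity. Use absolute counts, because NKT2 and NKT17 percentages rise even though all three subsets shrink. CD4-Cre offers earlier deletion, but needs separate validation and also affects regulatory T cells.

Report that the cells tolerate the degree of loss you measured. While receptor remains, continued signalling cannot be distinguished from a requirement that has already passed. Equally, the germline defect alone does not establish an intrinsic role.

This guidance rests on one driver and one allele. A readily excised gene, an unstable protein or a continuous need in mature cells may still produce a strong phenotype, so check each target.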